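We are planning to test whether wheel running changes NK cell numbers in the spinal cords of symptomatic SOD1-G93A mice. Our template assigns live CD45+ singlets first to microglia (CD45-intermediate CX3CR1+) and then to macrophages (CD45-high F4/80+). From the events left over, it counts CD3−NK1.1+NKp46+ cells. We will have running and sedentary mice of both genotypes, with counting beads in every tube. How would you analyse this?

Keep that gating order and apply it to every mouse, because it already gives you a suitable NK count.

Concern arises when NK cells are taken straight from a CD45+CD3−NK1.1+ gate. Symptomatic SOD1-G93A cord contains NK1.1-stained microglia and other myeloid cells at higher frequency than wildtype, with some staining setups if not all. Results are uneven across labs, so people using that simple gate should check what it captures. Your template removes both populations beforehand and requires NKp46. It also retains mature NK cells, since nothing is rejected merely for carrying CD11b.

The rest is routine. Perfuse and process all cords alike, spread the groups across staining days, and review gate positions blind to group. Calculate cells per cord as NK events ÷ bead events × beads added ÷ fraction of the cord stained. Treat each independently housed mouse as one observation, and fit genotype, running and their interaction.

Go ahead with the template as written, and report those cells as NK cells.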